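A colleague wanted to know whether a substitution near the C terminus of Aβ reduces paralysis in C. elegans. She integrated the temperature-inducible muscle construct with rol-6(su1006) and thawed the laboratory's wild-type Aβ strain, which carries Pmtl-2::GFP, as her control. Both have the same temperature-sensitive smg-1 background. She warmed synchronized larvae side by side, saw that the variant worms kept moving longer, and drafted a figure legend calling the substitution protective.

The legend goes beyond what this comparison can show. Despite their awkward movement, Roller strains paralyze later than intestinal GFP strains carrying an identical Aβ construct. Her variant would therefore be expected to lag even if the substitution did nothing.

The essential repair is to use a wild-type Aβ control that also carries rol-6(su1006), in the same smg-1 background. After a pilot to locate onset, she should score both strains every two hours, using three populations and over 100 worms in total per genotype, in at least three runs. For each run, she should subtract the Roller control's time to 50% paralysis from the variant's.

If a delay remains, she should check for lower expression by immunoblot about 24 hours after upshift, normalizing whole-lane Aβ signal to loading. A delay in an independent pair of GFP strains would strengthen the claim. She cannot rescue the existing figure by deducting a standard number of hours, because the marker effect is known from only a few strains and its size may vary.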